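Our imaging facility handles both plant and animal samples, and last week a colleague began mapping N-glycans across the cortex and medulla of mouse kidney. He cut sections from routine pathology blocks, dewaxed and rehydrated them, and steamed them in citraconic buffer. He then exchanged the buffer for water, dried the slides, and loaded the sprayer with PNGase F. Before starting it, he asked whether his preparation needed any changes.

He should go ahead as planned. Trouble arises with unfixed plant cryosections, which can yield no glycans, and with PNGase H+, which needs the acidity that a water exchange removes. His pathology blocks are already formalin-fixed and paraffin-embedded, and his enzyme is PNGase F, which prefers neutral to mildly alkaline conditions. Washing out the acid was therefore correct. He can spray, incubate, apply matrix and image normally. Laboratories have mixed results with the plant precautions, so check those on a pilot section when a plant project arrives.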